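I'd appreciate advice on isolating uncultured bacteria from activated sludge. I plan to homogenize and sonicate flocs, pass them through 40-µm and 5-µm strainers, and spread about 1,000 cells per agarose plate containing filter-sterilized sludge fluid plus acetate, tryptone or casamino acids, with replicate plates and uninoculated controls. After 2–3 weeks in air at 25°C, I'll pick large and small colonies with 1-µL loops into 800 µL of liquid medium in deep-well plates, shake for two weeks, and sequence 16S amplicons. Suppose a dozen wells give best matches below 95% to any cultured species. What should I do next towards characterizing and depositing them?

Purify them first, treating all twelve wells as possibly mixed. Freeze glycerol stocks now, then restreak single colonies at least three times on the same sludge-fluid medium. Confirm purity by microscopy, deep amplicon sequencing and a genome showing one organism. Then use full-length 16S, genome comparisons and phenotyping to establish novelty, and deposit in two collections in different countries if you intend to name them.

Small clumps pass a 5-µm strainer, and a loop on a crowded plate easily collects unseen neighbours, which can flourish during two weeks in broth. A match below 95% suggests a new genus but says nothing about purity. If a target stops growing once separated, keep the co-culture, because it may need its partner.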